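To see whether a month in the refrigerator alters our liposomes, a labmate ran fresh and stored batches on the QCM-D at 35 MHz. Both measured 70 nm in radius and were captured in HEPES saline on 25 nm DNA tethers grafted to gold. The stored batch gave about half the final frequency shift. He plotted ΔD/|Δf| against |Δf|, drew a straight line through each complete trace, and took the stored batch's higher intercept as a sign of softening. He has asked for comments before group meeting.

The 25 nm tethers are what matter here, because they hold the liposomes clear of the gold. In that geometry, hydrodynamic coupling persists to very sparse coverage, and the plotted ratio curves upward as |Δf|^−0.15. A trace ending at half the shift yields an intercept roughly 10% higher with no change in the liposomes. Linear extrapolation belongs with directly adsorbed particles.

He can reuse the same files. After zeroing at the start of capture, he should discard points comparable to noise or drift, bin the remaining binding data, and examine log ΔD against log |Δf|. Provided both slopes are close to 0.85, he should fit ΔD = a|Δf|^0.85 to each batch and compare a. If the slopes differ, he should read off ΔD at a frequency shift both batches reached.

For the meeting, I would show ΔD/|Δf|^0.85 across their overlapping range, with units stated. Flat, coincident traces would mean no detectable storage effect. A repeatably higher level for the stored batch would mean greater dissipation at equal shift, making softening worth investigating.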